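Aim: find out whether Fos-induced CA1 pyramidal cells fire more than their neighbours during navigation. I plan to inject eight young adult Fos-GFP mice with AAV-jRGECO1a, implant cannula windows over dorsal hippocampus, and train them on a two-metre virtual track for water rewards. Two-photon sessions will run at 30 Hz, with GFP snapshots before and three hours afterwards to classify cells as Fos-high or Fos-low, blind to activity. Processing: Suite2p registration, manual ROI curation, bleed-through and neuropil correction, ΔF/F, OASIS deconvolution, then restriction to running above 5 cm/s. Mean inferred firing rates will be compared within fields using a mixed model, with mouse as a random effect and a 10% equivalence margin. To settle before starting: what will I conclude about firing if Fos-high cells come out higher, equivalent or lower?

What each outcome means depends on whether a spike produces the same signal in both classes of cell. Several other worries are already covered. Bleed-through and neuropil correction address optical contamination, comparison within fields matches behaviour and imaging conditions, and the speed threshold excludes most activity associated with immobility. Three hours is also a reasonable interval for GFP to appear.

The conversion from calcium to spikes remains untested. OASIS returns a scaled estimate of calcium events, and jRGECO1a misses many isolated spikes while responding disproportionately to bursts. Fos induction is itself driven by calcium, so selecting Fos-high cells may select cells with more bursting, more plateau potentials or greater calcium entry per spike. Indicator expression and buffering could also differ. These errors would follow the very classification being tested, so neither the mixed model nor additional mice would remove them, and they could plausibly exceed the 10% margin.

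A higher result would therefore establish greater inferred calcium activity during running, compatible with either more spikes or more signal per spike. An equivalent result, with the whole confidence interval inside the margin, would establish similar calcium activity while leaving room for extra undetected single spikes. A lower result could mean fewer spikes, but also less bursting or a raised baseline fluorescence that shrinks ΔF/F. None of the three would settle firing rate alone.

The imaging should proceed with one addition: juxtacellular recordings during imaging from identified Fos-high and Fos-low cells in running mice, probably in a separate subset prepared with pipette access. These would test whether inferred activity relates to true spike counts similarly in both classes. If it does, the three outcomes can be read as higher, equivalent or lower firing. Until then, conclusions should refer to calcium activity. The ambiguity is almost certainly real, although the size and direction of any bias are unknown.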